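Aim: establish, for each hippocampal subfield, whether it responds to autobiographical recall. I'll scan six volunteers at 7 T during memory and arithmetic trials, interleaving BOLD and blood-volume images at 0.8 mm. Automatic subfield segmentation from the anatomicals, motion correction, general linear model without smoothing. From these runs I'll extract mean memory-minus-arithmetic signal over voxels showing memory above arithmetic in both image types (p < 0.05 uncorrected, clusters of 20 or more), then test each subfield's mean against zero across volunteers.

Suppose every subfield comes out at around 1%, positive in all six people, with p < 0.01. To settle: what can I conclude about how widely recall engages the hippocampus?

The key step is how a voxel enters the average. It is included only if memory exceeds arithmetic in these runs, and the same difference is then measured in the same runs. Every subfield containing any selected voxels must therefore have a positive mean in every volunteer.

This bias could be as large as the whole result. Unsmoothed 0.8 mm voxels are noisy, and with a rough standard error of 0.5% on the contrast, passing the threshold requires an apparent effect near 1%. Similar noise across people then yields similar means, so a small group p value follows easily.

Requiring both image types and clusters of 20 does reduce chance selections, and some surviving clusters may well be real. However, neighbouring voxels and interleaved images share motion and physiological noise, and a cluster can spill across a subfield boundary. Whatever survives is still positive by construction. A subfield with a few spurious voxels and one that responds throughout could both report 1%, so real differences can also be hidden.

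These numbers therefore cannot establish that every subfield responds, that the responses are similar, or how widely recall engages the hippocampus. The existing data can be reanalysed by averaging the contrast over all voxels in each anatomically defined subfield, or by selecting voxels in some runs and measuring them in held-out runs. Either estimate is free to be zero or negative, making the test across volunteers meaningful. The effects will probably be smaller, and some subfields may be inconclusive with six people.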